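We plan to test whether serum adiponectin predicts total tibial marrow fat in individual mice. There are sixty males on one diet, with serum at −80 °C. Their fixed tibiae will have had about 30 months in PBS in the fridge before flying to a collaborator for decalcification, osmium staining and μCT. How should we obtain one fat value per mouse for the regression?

Best answer: Your number is meant to describe the animal, but it will describe whatever is left inside a specimen after storage and shipping. If some specimens spill and others don't, their ranking partly reflects damage, and relationships with other variables get distorted.

Tibiae kept for years and then flown can break open at the proximal shaft and lose marrow. The handling is suspected, but the cause isn't settled. A fat-rich mouse could consequently land near the bottom of your plot, and you might discard a useful marker. Using percentages won't help, since the vacated space still counts as marrow volume.

Decide which bones can give a total before calculating any. Bright distal staining is no qualification, as it survives proximal rupture. Without seeing the serum results, go through each stack at a contrast that reveals the cortex, and flag split walls with missing or escaping marrow. Then segment with one threshold and multiply voxel count by voxel volume. Compare flagged and intact bones by region, expecting lower proximal and total values but similar distal ones. There is no established correction factor, so fit the regression to intact bones and plot the others separately.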